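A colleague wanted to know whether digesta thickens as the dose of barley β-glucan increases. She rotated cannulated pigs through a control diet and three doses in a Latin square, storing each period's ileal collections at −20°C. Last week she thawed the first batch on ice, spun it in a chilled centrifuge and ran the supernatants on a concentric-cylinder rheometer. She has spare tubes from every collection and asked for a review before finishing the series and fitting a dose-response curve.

The design is sound, but keeping everything cold could flatten the curve. Freezing and thawing can conceal virtually all the thickening due to β-glucan, probably because the polymer aggregates and stays undissolved. Changing the rheometer cannot correct that. She should restart from the spare tubes and include a heating step.

Each sample should be thawed and mixed, with some whole digesta set aside. She should spin the rest at 12,000 × g for 10 minutes and divide the supernatant. One portion stays unheated, while the other is sealed, held at 80°C for 10 minutes, mixed and cooled. Both are then read under identical conditions, such as 20°C and 129 s⁻¹. Her cylinder and torque range must accommodate a possible rise of over a hundredfold.

The zero-dose samples need heating too, since their viscosity can roughly double. The effect at each dose is its heated viscosity minus the heated viscosity of the control on the same basal diet. She should report heated and unheated values and model them on a log scale, retaining pig and period in the model.

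The aggregation explanation is unproven, so three precautions are sensible, although they are themselves untested. First, spinning might remove aggregates, so she should pilot heating the reserved digesta before centrifugation, then settle on one order. Heating first may also extract polymer that never dissolved in the pig. Second, lichenase added to a heated, cooled aliquot should bring viscosity toward the control if β-glucan is responsible. Third, if fresh digesta is available, she can read it before freezing and divide the later heated and unheated readings by that value to estimate recovery.

Her curve will describe recoverable thickening capacity, excluding any contribution from insoluble particles. Claims about viscosity inside the pig call for fresh, unheated material.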